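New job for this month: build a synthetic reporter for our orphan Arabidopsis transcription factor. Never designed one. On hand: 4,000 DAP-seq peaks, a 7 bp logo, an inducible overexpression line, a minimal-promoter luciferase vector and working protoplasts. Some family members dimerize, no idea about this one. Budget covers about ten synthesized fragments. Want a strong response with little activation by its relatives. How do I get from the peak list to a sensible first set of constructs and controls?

I'd use four copies of the best-supported site upstream of the minimal promoter, after checking whether that site is single or paired. Spacing and flanks are your best chance of excluding relatives.

1. Run MEME-ChIP on 100 bp around the strongest 600 summits. Use SpaMo to look for direct, inverted or everted pairs. One sharply preferred gap suggests a dimer, so treat that pair as your repeat unit. SpaMo can miss pairs 0 to 1 bp apart, where in some MYBs one half stops resembling the logo. Yours may not do this, but try aligning single matches and looking for a recurring sequence beside them. If the longer motif is enriched in held-out peaks, and much less so with its new half mutated, use it whole as one variant below, since relatives may not bind it.

2. Compare with relatives in the Plant Cistrome database, and choose two variants your factor favors, keeping three to five flanking bases on each side.

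3. Separate units with different spacers of about 10 bp, ending roughly 50 bp upstream of the TATA box. Scan junctions for accidental sites, and check your vendor's repeat limits.

4. Order eight fragments: both variants at four copies, their two core mutants, a two-copy version, an altered-spacing version, and a strong natural promoter peak with its mutant. Save two for refinement, such as mutating only the new half.

5. Test in protoplasts with and without your factor, including empty reporter and a Renilla normalizer, across three independent preparations. Read at 16 to 24 hours, then challenge the best with the two or three closest relatives.

Choose on fold induction and selectivity, and confirm in your inducible line. If nothing responds, try a VP16 fusion, since your factor may bind well but repress or need a partner.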